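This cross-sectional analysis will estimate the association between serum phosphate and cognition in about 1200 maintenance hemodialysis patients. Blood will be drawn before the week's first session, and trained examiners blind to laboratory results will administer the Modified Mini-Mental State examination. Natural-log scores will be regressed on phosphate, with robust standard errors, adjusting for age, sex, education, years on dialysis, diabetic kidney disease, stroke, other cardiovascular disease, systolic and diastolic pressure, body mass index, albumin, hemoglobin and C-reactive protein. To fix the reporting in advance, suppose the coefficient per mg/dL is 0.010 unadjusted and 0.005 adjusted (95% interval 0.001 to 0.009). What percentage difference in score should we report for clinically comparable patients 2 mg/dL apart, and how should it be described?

Log-linear regression is most at home with positive, right-skewed measurements, such as concentrations, that have no upper limit and vary proportionally. The Modified Mini-Mental State score is capped at 100 and usually left-skewed, with many patients in the 80s and 90s. Taking logs lengthens that lower tail and gives very impaired patients more influence. However, the percentage interpretation needs only positive scores and a reasonably specified model for the mean log score. Zeros should be very rare among testable patients, and with about 1200 participants, robust standard errors should cope with skewed residuals and unequal variance. The ceiling may conceal differences in ability among high performers, but it does not invalidate a statement about the recorded scores.

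Residual confounding matters more for the wording. Higher phosphate partly reflects better food intake, and albumin and body mass index capture nutrition and frailty imperfectly. Adjustment has already halved the coefficient, so further confounding of similar size could explain the remainder. That prevents a causal reading, but the stated aim is an association among patients alike on the measured characteristics.

That comparison calls for the adjusted coefficient. A difference of 2 mg/dL corresponds to 2 × 0.005 = 0.010 log units, and exp(0.010) is about 1.010. The limits are exp(0.002) and exp(0.018), or about 1.002 and 1.018. The unadjusted figure of about 2.0% does not describe comparable patients.

The report should state that, among patients alike on the listed covariates, a 2 mg/dL higher serum phosphate was associated with a 1.0% higher geometric mean score (95% interval 0.2% to 1.8%). This is roughly 0.9 points at a score of 90. It should be described as a small cross-sectional association, of little clinical importance for an individual, that does not show that raising phosphate would improve cognition.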